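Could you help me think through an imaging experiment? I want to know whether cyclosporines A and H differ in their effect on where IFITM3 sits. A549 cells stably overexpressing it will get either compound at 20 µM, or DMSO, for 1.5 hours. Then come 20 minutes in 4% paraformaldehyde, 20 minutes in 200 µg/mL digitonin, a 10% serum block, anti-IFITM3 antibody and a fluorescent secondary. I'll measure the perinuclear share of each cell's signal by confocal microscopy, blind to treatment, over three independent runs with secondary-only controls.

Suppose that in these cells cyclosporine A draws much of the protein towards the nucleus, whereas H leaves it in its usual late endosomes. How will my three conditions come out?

The step I'd look at hardest is permeabilisation, because the antibody only reports protein it can reach. Digitonin depends on cholesterol and can leave internal membranes sealed, so IFITM3 on vesicles inside late endosomes could be undercounted. To erase your result, though, the pool moved by cyclosporine A would have to be largely hidden. Your 200 µg/mL for 20 minutes on fixed cells is well above the doses usually used to open only the plasma membrane. The commonly used antibodies also recognise the N-terminal region, which faces the cytosol on Golgi and endosomal limiting membranes. Incomplete access might alter the absolute percentages, but it is unlikely to conceal a large inward movement.

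The other question is how much room the measurement has to rise. Late endosomes already gather near the nucleus, and overexpressed IFITM3 can encourage that clustering. This would matter if nearly all the control signal fell inside your perinuclear zone. In flat, well-spread A549 cells, plenty of endosomes normally lie further out, so a reasonably tight zone, defined identically throughout and imaged without saturation, should leave enough range.

I'd expect cyclosporine A to give the highest perinuclear share, with cyclosporine H and DMSO lower and about equal. The A-treated cells should show staining concentrated beside the nucleus and fewer peripheral puncta. The H and DMSO cells should both show scattered cytoplasmic puncta with some baseline perinuclear enrichment. Your protocol should reveal that difference as it stands.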